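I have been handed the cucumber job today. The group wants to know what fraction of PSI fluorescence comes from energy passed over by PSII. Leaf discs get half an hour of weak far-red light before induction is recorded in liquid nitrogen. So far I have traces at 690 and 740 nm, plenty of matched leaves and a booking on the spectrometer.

First I need the spectrum of R = Fv/Fm, at 690 nm and across 730–780 nm, so I can detect at its minimum, probably near 750 nm. PSII's tail outlasts the PSI band, so both 740 nm and much longer wavelengths admit more false spillover.

Even the minimum retains a PSII share, γ. I'll record Fm(λ) and fit R = γ·R690 + (1 − γ)·RI, with γ = (a + bλ)/Fm(λ), for a, b and pure PSI's ratio RI. My answer is then (R/R690 − γ)/(1 − γ). Since γ is only fitted, I'll also show answers for γ from 0 to 0.20.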